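Biological functions share parts, so removing one can disturb another and make the first look more important than it is. Today's reading gave me two examples.

Deleting a noncoding stretch of mouse DNA can also remove signals that end transcription. RNAs from surviving promoters then run into neighbouring genes, possibly changing their measured expression. The deleted locus looks like their normal regulator, though it may be nothing of the kind.

Trimming the last residue from a docking site for 14-3-3 proteins can seem to destroy binding in cells. But the trim also hampers addition of a phosphate that binding needs. With the phosphate supplied chemically, affinity is only moderately reduced.

In both, an edit's whole effect is assigned to its advertised purpose. Now for my own job.

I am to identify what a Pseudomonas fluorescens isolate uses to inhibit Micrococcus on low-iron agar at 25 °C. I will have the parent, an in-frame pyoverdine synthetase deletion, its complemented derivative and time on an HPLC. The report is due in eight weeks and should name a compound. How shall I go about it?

The quick route would infer a molecule from a missing gene, and whatever else relies on that gene would vanish unnoticed. My equivalent of the lost stop signal or phosphate would be a second antimicrobial, whose work I would credit to pyoverdine. Complementation would restore both, and iron could silence both.

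Blocking pyoverdine synthesis can remove a separate inhibitor in P. putida, possibly through shared machinery. I don't know that it does in my species, so, as with the synthetic docking site, I will test the molecule directly.

I will bind pyoverdine to C18, wash with water, elute with 70% acetonitrile, remove the solvent and check purity. Doses spanning the producer's level will go on the same agar, with iron-saturated and solvent controls. I will also compare production and inhibition in several low-iron media, to see whether they part company. Pyoverdine gets named only if realistic doses reproduce the zone and the activity follows it through purification.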